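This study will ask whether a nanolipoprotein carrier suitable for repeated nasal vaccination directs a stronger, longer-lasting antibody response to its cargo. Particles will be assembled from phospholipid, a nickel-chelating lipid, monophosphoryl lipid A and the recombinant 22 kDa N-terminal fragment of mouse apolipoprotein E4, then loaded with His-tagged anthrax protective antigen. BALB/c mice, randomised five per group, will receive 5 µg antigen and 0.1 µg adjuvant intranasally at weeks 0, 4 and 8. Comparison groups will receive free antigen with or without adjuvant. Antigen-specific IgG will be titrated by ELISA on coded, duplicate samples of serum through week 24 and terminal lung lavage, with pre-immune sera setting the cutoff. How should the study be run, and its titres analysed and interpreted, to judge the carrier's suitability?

The scaffold is a mouse protein going into mice. That matters because three adjuvanted doses of a protein carrier could raise antibodies against the carrier, which might clear later doses and blunt boosting. For that to happen here, the animals would have to lose tolerance to part of an abundant protein that already circulates on their own lipoproteins. With a mouse sequence and only 0.1 µg of adjuvant per dose, a response large enough to interfere is unlikely. Any loss of boosting would also count against the particles in the antigen titres, so it could not create a false advantage. The comparison can proceed as designed.

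We will give all groups the same volume under the same anaesthesia, since both affect delivery to the lung, and spread treatments across cages. Serum will be collected before each dose, two weeks afterwards, and every four weeks from week 12 to week 24. Lavage volume will be fixed, and weight and clinical signs will be recorded after dosing.

Each titre will be the reciprocal of the highest dilution exceeding the pre-immune cutoff. Duplicates will be averaged on the log scale, leaving five independent values per group, and reported as geometric means with confidence intervals. Log serum titres will be analysed with a mixed model containing group, time and their interaction, with mouse as a random effect. Lavage will be analysed separately.

The primary comparison is particles against free antigen plus adjuvant, which isolates the carrier's contribution. Five mice per group will resolve only differences of roughly severalfold. Higher peak titres will indicate a stronger response, and an advantage at week 24 will show that it lasts, although claiming slower decay requires a shallower slope. Successful boosting, sustained higher serum titres, higher lung IgG and good tolerability will together support the carrier's suitability for repeated nasal vaccination.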